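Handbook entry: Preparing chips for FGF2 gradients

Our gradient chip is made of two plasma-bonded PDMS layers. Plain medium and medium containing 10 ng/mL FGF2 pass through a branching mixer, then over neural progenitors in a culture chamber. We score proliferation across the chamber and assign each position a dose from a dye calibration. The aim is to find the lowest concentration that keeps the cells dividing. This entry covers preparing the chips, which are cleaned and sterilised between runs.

PDMS takes up dilute protein, so a dye calibration can overstate the dose. Coat the channels with the phosphorylcholine (MPC) copolymer Lipidure-CM5206, **applied from ethanol/chloroform**.

1. **Complete all bonding first.** Later plasma treatment could damage the coating.
2. **Mix one volume of absolute ethanol with nine of chloroform in a fume hood.** This choice matters most. Pure ethanol seems gentler, but can leave walls that bind protein much like bare PDMS. Chloroform swells the surface, probably admitting polymer chains that become trapped as it shrinks.
3. **Make the solution 0.5 wt% polymer.** Multiply solvent mass by 0.005/0.995. For 1 mL ethanol plus 9 mL chloroform (14.2 g), use 71 mg.
4. **Fill and empty the channels using glass and PTFE.** Chloroform attacks polystyrene and acrylic. Establish the contact time on a spare chip, beginning briefly and watching for distortion or delamination. Keep the solution off the culture surface, because the coating discourages attachment.
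5. **Dry until the dimensions recover and the mass is steady.** Leftover chloroform harms cells. Overnight venting followed by vacuum is an unvalidated starting point.
6. **Sterilise, then rinse with buffer.** Blocking tolerates several rounds of ethanol washing and heat sterilisation, allowing reuse.
7. **Verify the coating, because the evidence is limited to labelled albumin and one polymer grade.** Perfuse untreated, ethanol-coated and ethanol/chloroform-coated channels for three hours with medium containing 0.2 mg/mL FITC-BSA. Use 5 µL/min for a 1 mm by 200 µm cross-section. Rinse with water and take confocal images at identical settings. Residual adsorption is (coated − background)/(untreated − background). Expect only the chloroform recipe to fall clearly below 1, and recheck after cleaning.
8. **Measure outlet FGF2 at the working dose.** It may behave differently from albumin, and matrix in the chamber can still bind it.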